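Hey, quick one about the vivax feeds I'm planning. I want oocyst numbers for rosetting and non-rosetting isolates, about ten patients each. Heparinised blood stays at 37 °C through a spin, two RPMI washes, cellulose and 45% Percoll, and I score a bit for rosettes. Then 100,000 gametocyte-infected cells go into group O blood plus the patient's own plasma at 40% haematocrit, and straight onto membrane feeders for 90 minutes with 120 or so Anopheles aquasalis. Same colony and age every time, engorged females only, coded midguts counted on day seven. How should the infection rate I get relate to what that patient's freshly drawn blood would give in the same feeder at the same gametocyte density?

My first thought is whether the processing costs infectivity. Gametocytes are spent if they activate early, and the main triggers are cooling, rising pH and xanthurenic acid. Holding 37 °C removes the most important one, while cellulose and isotonic Percoll are fairly gentle. Losing cells matters little because you set the dose afterwards. A large drop would need most of the counted gametocytes to be damaged, which I'd expect only with cooling, alkaline RPMI or hours of delay.

I also wonder whether washing removes transmission-blocking antibodies and so inflates infection. But you restore the patient's own plasma, and group O red cells are compatible with it. Removing the patient's leukocytes might help transmission a little, though probably too little to dominate.

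So I'd expect infection rates broadly similar to fresh blood at the same density, perhaps somewhat lower, with good and poor infectors mostly keeping their order. Modest losses should show in oocyst counts before they show in the percentage infected. I'd use washed group O cells, keep the Percoll, centrifuge and feeders warm, and match handling times between groups. A fresh-blood feed alongside the first few isolates would measure any offset, but the plan looks sound.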